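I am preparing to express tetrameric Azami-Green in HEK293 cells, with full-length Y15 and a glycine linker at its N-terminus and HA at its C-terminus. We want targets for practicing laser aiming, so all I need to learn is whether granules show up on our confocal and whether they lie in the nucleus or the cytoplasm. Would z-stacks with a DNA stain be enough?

Yes, they would. Pictures become misleading when someone takes diffuse fluorescence to mean that nothing has assembled, since a tagged monomer can form clusters too small to resolve. That question needs anisotropy as well. You are asking only whether visible granules form and where they sit, and unresolved clusters cannot alter either answer.

Your construct suits the job, with the tag in a position that assembles well and a tetrameric cargo that gives strong puncta.

Transfect it alongside untagged Azami-Green and a version with a central proline in the tag, and keep an untransfected well for background. Stain the DNA and collect stacks through the whole cell depth, using the same settings throughout and avoiding saturation. Fix a size and brightness threshold for a granule, then count the fraction of expressing cells that contain any. Assign location from individual slices, because a projection can make a granule above the nucleus appear to be inside it.

Go ahead with imaging alone, and record cells without spots as having no visible granules.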